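Microcystin-LR, a contaminant of lake water, can lack a methyl group at any of several places. Some of these isomers leave a chromatography column together, weigh the same and give the same routine fragments, so an assay for one also counts others. Analysts separate them with fragments that locate the gap. In general, matching a standard's position doesn't exclude related molecules.

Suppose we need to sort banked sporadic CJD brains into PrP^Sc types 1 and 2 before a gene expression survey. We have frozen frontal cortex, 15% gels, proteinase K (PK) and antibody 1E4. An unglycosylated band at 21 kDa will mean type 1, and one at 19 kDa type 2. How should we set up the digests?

We too would be naming a molecule by its position among relatives, where anything in the right place gets the familiar name. Our counterpart of the hidden isomer is a 19 kDa band that 1E4 can show in type 1 brain at 5–10 µg/ml PK, probably a short, fragile fragment that it favors. PK-sensitive abnormal PrP can show it too. The evidence is thin, but underdigestion can make the apparent fragment smaller and put brains in the wrong group. Here the distinguishing property is survival.

1. Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C.
2. Include type 1, type 2 and non-CJD controls, and probe a duplicate blot with 3F4.
3. Type from the band that persists where all controls read correctly, normally at 50 µg/ml or more.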